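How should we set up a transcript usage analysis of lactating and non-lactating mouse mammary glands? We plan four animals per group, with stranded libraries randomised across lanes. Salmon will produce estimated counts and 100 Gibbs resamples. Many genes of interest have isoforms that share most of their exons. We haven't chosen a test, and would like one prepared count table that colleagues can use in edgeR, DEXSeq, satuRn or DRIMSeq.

Lane effects are a common concern, but randomisation takes care of those. The part to reconsider is having one table serve several models. Each model expects its own relationship between a measurement and its noise, so preparing data well for one can mean preparing them badly for another.

Your overlapping isoforms will yield ambiguous reads and inflated variances. A raw table can make DEXSeq call too many genes. Dividing by each transcript's overdispersion helps there, and in edgeR and limma, but can add false discoveries to satuRn's leading results. Distortion of within-gene proportions is a possible explanation that hasn't been tested. Either table alone could mislead somebody.

Keep two labelled tables. Give satuRn the raw estimates, expecting few detections from four animals per group. Give edgeR, limma and gene-level DEXSeq the divided counts. I would skip DRIMSeq, whose error rate can stay excessive with either.

For your primary analysis, use edgeR 4.6 or later. Import with catchSalmon, divide by the Overdispersion column, and build a DGEList with gene identifiers. Apply filterByExpr and normLibSizes, fit with glmQLFit, and run diffSplice on the lactation coefficient, avoiding the older diffSpliceDGE. This advice rests on the developers' simulations, and other labs' findings are mixed, so verify that division returns ambiguous transcripts to the dispersion trend and that the t-test P-values are flat except near zero.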